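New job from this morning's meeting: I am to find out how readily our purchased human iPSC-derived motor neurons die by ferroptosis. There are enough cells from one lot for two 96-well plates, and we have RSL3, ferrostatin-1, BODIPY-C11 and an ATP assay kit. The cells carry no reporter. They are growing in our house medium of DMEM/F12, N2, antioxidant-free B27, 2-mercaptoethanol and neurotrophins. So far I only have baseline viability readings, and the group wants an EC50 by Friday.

Get the mercaptoethanol (BME) out before dosing, both from the wells and from the drug diluent. Antioxidant-free B27 makes our recipe look suitable, yet BME can hide RSL3 killing even though GPX4 sits downstream of cysteine uptake. I'll rinse and refeed, since adding clean drug solution one to one would merely halve it. I'll also check the other components for antioxidants.

The evidence is slim and other groups' findings conflict, so half my wells will keep BME, with everything else identical. Comparing raw vehicle signals will tell me whether withdrawal itself hurts.

Thirteen twofold concentrations starting at 2 µM take me below 1 nM. After 24 hours I'll work out 100 × (treated − blank) / (vehicle − blank), giving each medium its own vehicle and cell-free wells.

Friday's number is the BME-free EC50. Beside it goes the fold protection, EC50 with BME divided by EC50 without, stated as "greater than" if the BME wells never lose half their signal. I'll only call it ferroptosis if 1 µM ferrostatin-1 rescues and BODIPY-C11 oxidizes.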